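An antibody reports the sites it can touch, and those may be a small share of the sites present. Vaccine researchers meet this with an HIV surface protein, where a neighbouring sugar chain can block an antibody. The cells stain feebly despite carrying plenty of protein, as antibodies to other regions show.

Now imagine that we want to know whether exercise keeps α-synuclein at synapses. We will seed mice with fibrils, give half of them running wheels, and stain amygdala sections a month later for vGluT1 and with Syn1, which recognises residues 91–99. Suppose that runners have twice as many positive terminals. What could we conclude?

Notice that our intervention might change the target's packaging, and whichever group has more of its sites covered will seem to have less protein. In place of the sugar, we have a fibril core adjoining the epitope. That shielding is plausible, though unproven. If runners simply aggregate less, we might announce a large rescue of protein that the sedentary mice had mostly kept anyway.

So far, then, we could claim only more Syn1 staining. To claim less depletion, we need a second antibody, far away at the C-terminus, around residues 130–140. Apply it to adjacent sections from both groups and from unseeded controls. Compare intensities first, because two antibodies can nearly agree on dimming yet disagree enormously on how many terminals are positive. If both show less dimming in runners, retention is supported. If only Syn1 does, suspect a difference in masking.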